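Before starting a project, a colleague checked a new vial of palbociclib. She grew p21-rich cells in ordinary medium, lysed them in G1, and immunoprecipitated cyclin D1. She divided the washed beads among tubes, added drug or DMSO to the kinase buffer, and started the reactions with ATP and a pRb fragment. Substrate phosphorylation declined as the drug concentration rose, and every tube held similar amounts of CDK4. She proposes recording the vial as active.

Accept her conclusion and record the vial as active. Cyclin D1 precipitates can hide inhibition when living cells receive palbociclib, because the drug should wash away before the assay and the active complexes apparently end up free of p21. That situation calls for cellular phospho-pRb and a parallel p21 pull-down. Here the cells were untreated, and the drug went in after washing and stayed throughout the reaction. Every tube started with the same complexes, so the decline directly reflects inhibition of the recovered kinase. She needs no additional pull-down.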